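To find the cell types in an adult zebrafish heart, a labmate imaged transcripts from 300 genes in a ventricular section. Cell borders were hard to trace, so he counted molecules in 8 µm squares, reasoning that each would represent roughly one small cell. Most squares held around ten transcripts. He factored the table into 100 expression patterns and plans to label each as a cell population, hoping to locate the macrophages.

Squares this sparse can produce patterns describing single genes. Independent component analysis unmixes shared bins, so wider squares can still reveal scattered macrophages. He should run it at 10, 20, 30, 40, 60 and 90 µm, counting each component's genes with loadings at least three standard deviations from its mean. After plotting the fractions with one such gene and with at most three, he should choose a width safely above their sharp rise that preserves the anatomy. About 40 µm is plausible, though unconfirmed for this tissue. A macrophage component should carry several coherent markers.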